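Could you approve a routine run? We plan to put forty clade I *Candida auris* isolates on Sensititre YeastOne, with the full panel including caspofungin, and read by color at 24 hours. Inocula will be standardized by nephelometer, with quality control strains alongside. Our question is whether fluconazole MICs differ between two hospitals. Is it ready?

Your readout infers growth from metabolism, which misleads when inhibited cells remain active enough to change a dye. On these plates, wild-type *C. auris* can turn every caspofungin well pink despite reduced growth. Anyone needing that MIC must read such a row at about 50% growth reduction and cross-check the other echinocandins.

You may well see some of those rows. To distort your comparison, however, they would have to contribute to it, and you are comparing only fluconazole, which has its own wells. Color is the right endpoint for that drug, since reading it by growth makes more resistant isolates look susceptible. Go ahead, and record the first purple or blue fluconazole well at 24 hours, but expect many isolates to be off-scale (above 256 mg/L), so compare the hospitals by MIC category rather than by exact values.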